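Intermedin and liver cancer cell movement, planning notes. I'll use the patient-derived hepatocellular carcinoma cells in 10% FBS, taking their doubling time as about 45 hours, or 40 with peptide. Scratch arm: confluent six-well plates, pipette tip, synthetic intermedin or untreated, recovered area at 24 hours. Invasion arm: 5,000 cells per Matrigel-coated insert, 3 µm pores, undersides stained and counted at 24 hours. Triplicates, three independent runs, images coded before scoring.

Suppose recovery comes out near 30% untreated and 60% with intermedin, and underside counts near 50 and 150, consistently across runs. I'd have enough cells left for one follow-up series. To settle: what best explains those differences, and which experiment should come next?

Both assays run in full serum, so faster division could add cells to the gap or the underside and look like movement. The doubling times show how much. Over 24 hours, a 45-hour doubling time multiplies cell number by about 1.45, and a 40-hour one by about 1.52. That leaves roughly 5% more cells with intermedin.

On the inserts, this would turn 50 cells into about 52, far short of 150. In the scratch, 5% more cells is also a poor explanation for twice the recovered area, particularly as confluence slows division. Repeating everything with mitomycin C would spend my remaining cells on an effect that is much too small.

Coded scoring and agreement across three runs make the differences credible. The scratch indicates faster movement across a surface, and the inserts show more cells getting through matrix and pores, which could follow from that same gain in motility. The useful open question is how the peptide signals. Intermedin acts through the calcitonin receptor-like receptor, CLR, paired with RAMP proteins, so that is the place to start.

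The best explanation is that intermedin increases migration and invasion, by about twofold and threefold in these assays. I'll use the last series to test receptor dependence, comparing untreated cells, intermedin, the antagonist fragment intermedin 17–47, and both together. Loss of the increase with antagonist, without a fall in baseline movement or viability, would support signalling through CLR/RAMP.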